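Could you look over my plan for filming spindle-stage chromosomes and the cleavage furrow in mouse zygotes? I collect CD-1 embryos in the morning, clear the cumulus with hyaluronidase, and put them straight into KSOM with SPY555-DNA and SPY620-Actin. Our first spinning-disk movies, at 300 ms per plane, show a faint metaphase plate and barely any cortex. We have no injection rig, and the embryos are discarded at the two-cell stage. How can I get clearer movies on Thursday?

Your embryos go from hyaluronidase directly into dye, so they still have their zona pellucida. Although that coat is porous and the probes are small, taking it off is reported to strengthen labeling greatly. Try this before adding dye or light, either of which can disturb division.

On Thursday, place a few zygotes at a time in acid Tyrode's, watch them, and lift them out the moment the zona dissolves. Rinse at once through several KSOM drops, pipetting gently because they will be sticky. Stain for 1.5 hours in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, without oil, at 37°C in humidified 5% CO₂. Wash and mount in medium with both dyes at 1:1,500, then add oil.

Choose a fresh exposure on these embryos, since 300 ms may now saturate the chromosomes. The improvement rests on one laboratory's qualitative observation, so check it against intact siblings at identical, unsaturated settings. Also follow unstained embryos, with and without zonae, to see whether acid or labeling delays cleavage.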